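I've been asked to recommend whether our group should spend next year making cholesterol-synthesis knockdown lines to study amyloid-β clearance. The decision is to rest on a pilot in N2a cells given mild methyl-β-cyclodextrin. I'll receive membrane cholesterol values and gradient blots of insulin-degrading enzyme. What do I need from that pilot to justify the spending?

The investment assumes that cholesterol loss moves the enzyme, and I could misjudge that in either direction. In these cells the enzyme can leave the buoyant fractions while bulk cholesterol reads normal, so a flat assay mustn't kill the project. Cholesterol add-back reverses that shift, yet phosphatidylcholine and sphingolipid shares fall with treatment, so rescue mustn't sell the project either. Those lipids might be responsible, or an unseen surface cholesterol loss might be.

Since labs get different results, I need our own numbers. I'll request three independent runs with vehicle, treatment, add-back and time-matched recovery. Every arm gets a gradient, a cholesterol assay and thin-layer chromatography for the other two lipids, with amounts per milligram of protein.

If the enzyme shifts, cholesterol alone drops, and add-back restores both while recovery doesn't, I'll back the project. If it shifts with other lipids falling, or none, I'll recommend just one knockdown first. Displacement there with the other lipids steady would support a role for cholesterol, and on that result I'll recommend funding the rest.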